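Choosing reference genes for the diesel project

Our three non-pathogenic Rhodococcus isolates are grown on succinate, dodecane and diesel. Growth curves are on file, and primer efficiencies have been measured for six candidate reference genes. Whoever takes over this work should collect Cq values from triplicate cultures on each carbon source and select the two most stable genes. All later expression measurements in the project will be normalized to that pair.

Prepare the RNA with concentrated lysozyme and a silica column before ranking any genes. Uneven degradation shifts Cq values and can make a stable gene look variable.

1. Drain a pellet of about 10 mg completely, so that leftover medium does not dilute the enzyme.
2. Incubate it in 100 µL of lysozyme at 40 mg/mL for 60 minutes at 37 °C. This is the decisive step, because it opens the waxy cells dependably, whereas steel beads tend to give fragments or nothing. SDS offers no advantage, so leave it out.
3. Add the kit's lysis buffer and purify on the column. TRIzol after digestion generally fails to deliver intact RNA.
4. Apply DNase and include reactions lacking reverse transcriptase, since residual DNA can mimic steady expression.
5. Check for sharp 23S and 16S gel bands at about 1.4–1.5 to one, because smeared samples would distort the ranking.
6. Compare your candidates against cells stabilized at harvest. Drift during digestion is uncharacterized, and small shifts could change which pair you choose.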